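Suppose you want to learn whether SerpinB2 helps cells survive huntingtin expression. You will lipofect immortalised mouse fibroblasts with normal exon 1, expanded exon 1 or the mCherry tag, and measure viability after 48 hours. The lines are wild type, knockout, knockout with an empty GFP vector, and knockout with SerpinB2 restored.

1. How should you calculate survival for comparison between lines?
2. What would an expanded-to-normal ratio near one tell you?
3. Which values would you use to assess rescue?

Answer 1. Divide every construct's viability, controls included, by the viability of the same line exposed only to transfection reagent. This baseline contains no plasmid, so harm from a control plasmid stays visible.

Answer 2. At similar expression, it would tell you that the expansion adds little toxicity within that line. It would not tell you that the cells are healthy. Wild-type fibroblasts tolerate both forms, whereas the knockout loses about as much viability with normal huntingtin as with expanded. The ratio is therefore close to one in both, despite their very different survival.

Answer 3. Use the values from the first answer. Expressing survival relative to mCherry would mislead, because that plasmid is toxic in the empty-vector knockout and tolerated once SerpinB2 is back. Any loss common to the tag and huntingtin would drop out of the calculation, taking its rescue with it. Assess rescue by comparing the empty-vector and restored lines construct by construct, each scaled to its own reagent-only wells.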